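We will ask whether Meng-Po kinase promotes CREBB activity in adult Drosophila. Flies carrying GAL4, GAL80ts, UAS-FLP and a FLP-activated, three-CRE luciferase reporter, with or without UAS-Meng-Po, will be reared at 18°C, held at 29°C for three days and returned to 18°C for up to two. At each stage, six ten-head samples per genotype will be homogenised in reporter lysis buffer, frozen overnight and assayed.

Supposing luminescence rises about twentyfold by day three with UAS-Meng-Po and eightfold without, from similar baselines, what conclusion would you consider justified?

Warming does more than induce Meng-Po here. It also induces FLP, which permanently unlocks the reporter in a growing number of cells, and it may alter CRE activity itself. That accounts for the eightfold control rise, so the informative comparison is between genotypes on the same day.

Would reporter activation really cancel between them? The extra UAS transgene could compete for GAL4, but that would reduce FLP and understate your effect. To create the difference artificially, Meng-Po flies would need about 2.5 times as many recombined cells despite the same driver, FLP construct and heat exposure, which is unlikely. Returning them to 18°C won't undo recombination, so don't expect the original baseline to return.

The kinase could also raise luciferase output independently of the CRE sites. Shared handling should cancel lysis and freezing losses, and nothing here suggests a general 2.5-fold increase in expression or enzyme stability, though a mutant-CRE reporter would test that.

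You would be justified in concluding that adult Meng-Po overexpression raises CRE reporter activity roughly 2.5-fold over the matched control in the targeted cells, supporting the idea that it promotes CREBB activity. This doesn't establish direct phosphorylation or a requirement for the endogenous kinase, and CREBB knockdown would confirm which factor carries the signal.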